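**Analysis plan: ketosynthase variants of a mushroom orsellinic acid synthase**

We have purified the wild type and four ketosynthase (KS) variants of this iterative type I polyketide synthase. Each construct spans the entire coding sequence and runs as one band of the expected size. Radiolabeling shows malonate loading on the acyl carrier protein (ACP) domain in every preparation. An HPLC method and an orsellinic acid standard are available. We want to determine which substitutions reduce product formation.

We will assay each enzyme with its own carrier domain and compare it directly with wild type. Misleading blanks can arise when an ACP is excised and must find the KS as a separate protein, and *E. coli* holo-ACP is then a useful parallel test. In our constructs, the ACP and KS remain in the complete synthase. No additional carrier is needed.

1. **Preparation.** We will measure protein concentration and determine the phosphopantetheinylated fraction by peptide mass spectrometry. Reactions will contain equal amounts of holo-enzyme, so incomplete modification is not mistaken for a catalytic defect.
2. **Conditions.** Using wild type with acetyl-CoA and malonyl-CoA, we will select a range in which product increases linearly with time and enzyme concentration. All variants will receive the same buffer, substrates and temperature.
3. **Controls.** Every run will include wild type, a no-enzyme blank and a KS cysteine-to-alanine mutant purified in the same way. A run will be repeated if wild type fails or a negative control makes product.
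4. **Measurement.** Timed samples will be acidified, spiked with internal standard, extracted with ethyl acetate and analyzed by HPLC. Orsellinic acid will be quantified against a calibration curve. New peaks will be examined by LC-MS, because a substitution could change chain length. CoA release will not serve as the endpoint, since hydrolysis also produces it.
5. **Calculation.** We will divide the slope of product against time by holo-enzyme concentration, then divide each variant's value by that of wild type from the same run. Ratios and confidence intervals will be based on independent preparations.
6. **Interpretation.** A reproducibly lower ratio will be read as impairment caused by the substitution. Undetectable product will be reported as an upper limit on activity. Priming and folding measurements will follow for impaired variants, because overall turnover does not identify the affected step.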